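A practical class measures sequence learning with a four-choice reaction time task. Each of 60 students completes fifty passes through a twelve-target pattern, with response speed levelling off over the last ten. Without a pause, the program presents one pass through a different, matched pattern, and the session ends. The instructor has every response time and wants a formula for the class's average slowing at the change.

Let B be trained reaction time and D the disruption. Transfer pass k takes B + D − A(k), where A(k) is adaptation gained from earlier passes. Averaging and subtracting B leaves D − mean(A).

When a transfer pattern repeats, A grows within two or three passes, shrinking this contrast. Readjustment in a return block can shrink it further by inflating the baseline.

Here there is one pass, so A(1) = 0, and no return follows. The usual contrast therefore stands. Subtract each student's late-training median correct reaction time from their transfer median, then average across students.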